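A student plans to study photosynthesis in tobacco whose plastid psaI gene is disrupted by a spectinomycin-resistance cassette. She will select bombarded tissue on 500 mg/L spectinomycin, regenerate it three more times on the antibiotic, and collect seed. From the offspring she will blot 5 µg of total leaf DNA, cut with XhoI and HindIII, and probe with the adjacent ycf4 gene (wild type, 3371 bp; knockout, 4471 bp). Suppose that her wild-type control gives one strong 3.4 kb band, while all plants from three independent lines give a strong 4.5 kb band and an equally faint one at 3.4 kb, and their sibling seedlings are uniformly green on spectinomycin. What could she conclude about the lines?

A tobacco leaf cell carries thousands of plastid genomes, which sort out randomly as plastids and cells divide. Repeated regeneration on spectinomycin favours copies carrying the cassette until the wild-type copies are lost. A blot of total DNA, however, also samples the nucleus, and the tobacco nuclear genome contains many pieces of plastid DNA acquired during evolution. Plastid transformation leaves these untouched, so they can give a weak band of wild-type size.

Could the faint 3.4 kb band instead come from surviving wild-type plastid genomes, supplying enough PsaI to mask the knockout? If so, their proportion should have drifted during four rounds of regeneration and passage through seed. The band would be stronger in some plants and absent in others, and sorting out should produce some white or variegated seedlings on spectinomycin. Here it is equally faint in every plant of three independent lines, and the seedlings are uniformly green. That fits a fixed nuclear background, whereas a mixed plastid population is very unlikely to behave so consistently.

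She can therefore conclude that all three lines are homoplasmic psaI knockouts. The strong 4.5 kb band shows the expected 1.1 kb insertion at the target locus, and the seedlings show that it is stably inherited. The faint band is best attributed to plastid-derived sequences outside the plastid, and she can go ahead and compare photosynthesis in these lines with the wild type.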